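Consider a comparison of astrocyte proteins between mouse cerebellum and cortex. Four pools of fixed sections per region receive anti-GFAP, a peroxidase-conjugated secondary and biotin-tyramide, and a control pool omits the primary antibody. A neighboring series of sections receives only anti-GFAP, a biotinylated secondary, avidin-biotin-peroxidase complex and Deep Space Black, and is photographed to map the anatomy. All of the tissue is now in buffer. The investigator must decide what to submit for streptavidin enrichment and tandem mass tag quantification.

The ordinary choice is correct: submit the unstained pools and their control, and retain the anatomical series as histology.

Setting dark sections aside is wasteful when they were tyramide-biotinylated along with the other replicates and then stained to check that labeling. Such sections remain usable after hot SDS extraction, so they should be included and checked against their unstained counterparts. The anatomical series, however, never received tyramide. Its added biotin is on the secondary antibody, and no label was deposited on the surrounding astrocyte proteins. It is therefore not a replicate, and each region still has four without it.

Each submitted pool is sonicated separately in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate and heated for one hour at 99 °C. The lysates are clarified, matched for protein, reduced, alkylated and diluted to 2% SDS. Streptavidin capture, washing and on-bead digestion follow, and each digest takes a randomly assigned channel. Pools cut from the same animal count as technical replicates.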